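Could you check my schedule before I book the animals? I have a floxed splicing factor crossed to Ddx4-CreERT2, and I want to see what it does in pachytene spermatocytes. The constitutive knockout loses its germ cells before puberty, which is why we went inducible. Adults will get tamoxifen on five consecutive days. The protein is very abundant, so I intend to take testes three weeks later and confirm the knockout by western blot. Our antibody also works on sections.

Three weeks may leave you studying cells that escaped deletion. Even abundant proteins can vanish from nondividing spermatocytes within days. Your constitutive phenotype warns that deficient cells may then die without replacement, and a blot cannot distinguish protein loss from cell loss.

Run a pilot first.

1. Collect knockouts and tamoxifen-treated controls 0, 2, 4, 6 and 8 days after the last injection. Keep the first three dates if mice are scarce.
2. Stage tubules with peanut agglutinin, and count SYCP3-positive, H1t-positive pachytene cells per cross-section.
3. Co-stain for your factor, scoring zygotene and pachytene separately.
4. Multiply the pachytene count by its negative fraction to get usable yield.

Book the earliest day when most target cells are negative and counts are still near control values. Holding out for complete depletion can cost you the population.

Day 2 is a sensible guess, but it rests on limited evidence, so extend the pilot if counts hold while depletion improves. Confirm depletion in every experimental mouse.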